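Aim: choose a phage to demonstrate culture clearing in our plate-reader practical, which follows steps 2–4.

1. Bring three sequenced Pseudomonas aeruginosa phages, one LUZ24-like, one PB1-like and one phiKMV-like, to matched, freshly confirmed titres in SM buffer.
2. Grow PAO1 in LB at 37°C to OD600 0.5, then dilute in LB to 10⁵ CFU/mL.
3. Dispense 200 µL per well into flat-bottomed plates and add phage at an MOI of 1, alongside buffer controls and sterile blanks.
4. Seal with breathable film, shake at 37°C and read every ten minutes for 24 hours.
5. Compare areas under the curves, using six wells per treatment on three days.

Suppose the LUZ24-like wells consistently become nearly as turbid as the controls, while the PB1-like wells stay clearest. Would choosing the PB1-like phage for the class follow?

Let's start with what turbidity can tell us. Optical density tracks growth best when cells are evenly suspended, and PAO1 can form clumps, wall films and pigments over 24 hours. A well could therefore look clear while holding living bacteria. That would matter if we were claiming sterilisation, but we are choosing a phage for what students will see on a plate reader, and we have measured exactly that. Shaking, buffer controls and sterile blanks also make a purely optical accident less likely.

Next, why might the LUZ24-like wells turn cloudy? We start with roughly twenty thousand cells per well, and at an MOI of 1 adsorption is slow at that density, so the bacteria can multiply before the phage catches up. Resistant mutants or physiologically tolerant cells could then take over. The phage might kill efficiently at first and still give a large area under the curve. We cannot identify the cause from these readings, but any such regrowth would probably happen in class too. A weak stock is an unlikely explanation, because the titres were matched and freshly confirmed.

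We should also ask whether the PB1-like phage produces a visible fall in turbidity. The inoculum is below the reader's detection limit, so its curve may simply stay low while the controls climb. That still gives students clear wells beside cloudy ones, and the ten-minute readings already show whether there is a rise and collapse. Finally, rankings can shift with host, medium, dose or duration, but the practical uses the same steps as our comparison, so we are not extrapolating across any of them.

Yes, choosing the PB1-like phage follows, and I would go ahead as planned. I am confident that the risk of a misleading choice is low, because the result held over three days under the class's own conditions. It supports this phage as the best of the three at keeping these cultures clear, which is all the practical needs.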